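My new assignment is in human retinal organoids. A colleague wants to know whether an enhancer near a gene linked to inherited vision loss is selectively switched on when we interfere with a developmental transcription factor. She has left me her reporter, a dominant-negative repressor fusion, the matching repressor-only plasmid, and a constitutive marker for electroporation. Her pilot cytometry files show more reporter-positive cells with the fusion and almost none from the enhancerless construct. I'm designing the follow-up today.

First I'll put an enhancer from an unrelated retinal cell type into her backbone and run it with both effectors. It must be countable in our organoids and outside this factor's control, as must its cell type. Fusions can boost unrelated enhancers a few fold over repressor alone, which her enhancerless construct could easily miss. I don't know how much that happens in organoids, so I'll measure it. I'll divide her enhancer's fusion-to-control fold change by the unrelated one's, and call a significant rise selective only if that quotient clearly exceeds 1 in two independent experiments.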